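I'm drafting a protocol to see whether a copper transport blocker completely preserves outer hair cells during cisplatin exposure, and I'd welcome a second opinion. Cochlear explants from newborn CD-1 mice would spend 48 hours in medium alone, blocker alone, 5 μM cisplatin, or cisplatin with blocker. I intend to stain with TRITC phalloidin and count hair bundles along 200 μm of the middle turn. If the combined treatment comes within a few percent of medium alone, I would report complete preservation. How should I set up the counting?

Add a cell body stain, and count an outer hair cell only when it has both a bundle and a body. In newborn CD-1 explants, 48 hours of 5 μM cisplatin leaves somewhat under one outer hair cell in ten with a surface bundle but no detectable body attached. Phalloidin counts score these remnants as intact, and that error is larger than the few percent on which your claim would rest.

1. Fix and permeabilize explants from all four groups.
2. Label the bodies with rabbit anti-myosin VIIa at 1:1000, followed by Alexa Fluor 488 anti-rabbit antibody at 1:500.
3. Label the bundles with TRITC phalloidin at 1:1000, and add a nuclear dye.
4. Choose your 200 μm stretch at the same cochlear position in each explant. Focus from the surface down through the tissue, following each bundle to its body.
5. Record total bundles and bundles with a body. The second number is your main readout, under the same rule in every group.
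6. Where a bundle has no stained body but a healthy nucleus lies beneath it, above the supporting cell layer, try a second body marker before calling that cell lost. It could still be there and simply have stopped staining.
7. For each group, divide the bundles lacking a body by total bundles. This tells you whether phalloidin alone would do for later relative comparisons, which it will if the fractions are similar or small beside the effect you care about.

Don't subtract a standard percentage instead. The cisplatin figure doesn't tell you the fraction in your control or blocker groups.

The double label excludes bundles without bodies, although it is unsettled whether it comes closer to true survival, so describe the result as cells retaining both structures. Claim complete preservation only if that count, allowing for variation between explants, stays within your margin of the control.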